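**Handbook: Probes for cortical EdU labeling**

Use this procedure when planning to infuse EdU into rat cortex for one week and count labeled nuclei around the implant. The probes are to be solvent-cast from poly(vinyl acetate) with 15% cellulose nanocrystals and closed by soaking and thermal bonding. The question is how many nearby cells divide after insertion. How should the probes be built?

Dividing cells are labeled only if EdU reaches them, so a flattened channel can masquerade as low proliferation.

1. Select a mold with 50 µm wide channels. In rat cortex, 100 µm channels sometimes collapse even after pressing.
2. Cast and dry the film, then press it on that mold at 90 °C for one hour. Casting alone is inadequate at 100 µm, where soaking and bonding cost half the depth or more.
3. Demold, soak and bond only after pressing, so that the channel keeps its shape. Assign these narrow, pressed probes to every labeling experiment.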